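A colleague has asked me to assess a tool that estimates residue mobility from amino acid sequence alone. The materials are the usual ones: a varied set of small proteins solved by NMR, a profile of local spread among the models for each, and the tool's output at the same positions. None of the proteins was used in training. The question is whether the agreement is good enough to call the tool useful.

Useful compared with what? Zero correlation is too easy an opponent. Coil tends to be more variable than regular structure, so anything that tells them apart gets credit, and it keeps that credit after I account for disorder and chain ends.

I'll therefore make the cheapest serious competitor. From sequence-predicted secondary structure, I'll rank coil above strand and strand above helix. Every protein then gets two Spearman coefficients against its spread profile, one for the tool and one for this ranking, with ties sharing their mean rank. I'll subtract the ranking's coefficient from the tool's, report the medians and the median difference, and apply a Wilcoxon signed-rank test. My recommendation depends on a significant gain. Reputation is no substitute, since respected disorder or B-factor predictors may do no better than those three levels.

Perfect agreement is equally unhelpful as a target. Simulating each protein from one known structure with CABSflex will show a practical upper level, probably near 0.7. I'll display the tool alongside both references and make no claims about how far or fast residues move.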